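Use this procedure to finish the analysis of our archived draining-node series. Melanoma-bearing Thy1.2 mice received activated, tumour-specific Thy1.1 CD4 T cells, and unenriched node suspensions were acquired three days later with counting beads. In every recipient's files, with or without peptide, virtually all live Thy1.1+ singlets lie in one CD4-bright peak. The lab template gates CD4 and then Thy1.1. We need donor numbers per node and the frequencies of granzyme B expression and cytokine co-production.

1. Keep the existing template. Gating CD4 first distorts results when activated donors yield a substantial CD4-negative population, as they can after a week in tumour-bearing tissue. In these files, essentially the entire donor population is CD4-bright, so the gate retains it and no correction is needed.
2. Remove dead cells and doublets, which can give false positive staining. Select CD4+ events, taking in the whole peak, and then Thy1.1+ events to separate donors from host cells.
3. Divide donor events by bead events and multiply by the number of beads added. Divide by the fraction of the node stained, so that differently sized aliquots give comparable totals.
4. Read granzyme B in unstimulated samples, because restimulation can release granule contents.
5. Measure the percentage positive for both IFN-γ and TNF-α after peptide stimulation. Subtract the matching unstimulated value to remove background.
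6. Report one value per mouse for each readout, since the mouse is the experimental unit. These values describe the donor population in the day-three nodes.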